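Mapping a visual neuron with flickering bars is meant to explain why it prefers one direction of motion. Each bar, however, excites many overlapping inputs, and their sum hides differences in shape that, in models, can create the preference. The inputs must be recorded individually. More generally, a pooled measurement need not preserve the properties of its contributors.

Consider a case from animal behaviour.

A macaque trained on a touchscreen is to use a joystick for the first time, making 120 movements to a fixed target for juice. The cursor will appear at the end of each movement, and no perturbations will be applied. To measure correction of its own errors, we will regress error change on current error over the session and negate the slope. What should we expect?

The slope corresponds to the neuron's summed response, and its contributors are two stages, mastering the joystick and using it once mastered. In people, the first stage yields large errors in one direction, which outweigh later ones and can bring a rate near 1 down toward 0.6. We should suspect an underestimate in the monkey too, although its size is unknown. Acquisition could then be reported as sluggish correction.

Unlike overlapping inputs, these stages can be separated in the existing record, and only the steady one should supply the rate. Compute a robust mean error and its 95% confidence interval for the last ten movements. Repeat with one more preceding movement each time, until all 120 are included. Retain the window with the narrowest interval, provided that its errors are stable around zero. Fit the regression there robustly, with an intercept. If the suspicion is right, this rate should exceed the whole-session figure.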